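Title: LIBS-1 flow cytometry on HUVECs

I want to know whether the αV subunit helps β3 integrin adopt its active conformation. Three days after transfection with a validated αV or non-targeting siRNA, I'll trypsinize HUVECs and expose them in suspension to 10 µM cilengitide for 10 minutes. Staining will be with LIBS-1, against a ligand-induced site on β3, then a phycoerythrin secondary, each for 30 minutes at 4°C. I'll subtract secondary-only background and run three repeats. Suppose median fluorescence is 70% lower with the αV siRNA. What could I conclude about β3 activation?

LIBS-1 fluorescence depends on the number of β3 molecules on the surface multiplied by the fraction exposing the epitope. Comparing the two siRNAs isolates that fraction only if surface β3 is the same in both. Subtracting secondary-only background does nothing to establish this.

Here there is a strong reason for it to differ. Integrins must form heterodimers to leave the endoplasmic reticulum, and αV is effectively the only partner for β3 in HUVECs, since αIIb belongs to the platelet lineage. After three days of αV knockdown, unpaired β3 will be retained or degraded while existing surface receptors turn over. A 70% fall in surface αVβ3 would explain the entire result with no change in conformation, and that is an ordinary size for a validated knockdown. Moreover, the β3 remaining on the surface will still be paired with αV, so the assay never examines β3 without its partner.

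Trypsin could damage receptors or alter their conformation, but both samples receive the same treatment, so this should largely cancel. Cilengitide matters more for interpretation. It binds at the interface between αV and β3, and 10 µM should saturate the remaining receptors and expose the epitope in both samples. The staining therefore approximates a count of ligand-binding αVβ3, and says little about spontaneous activation.

The result would show 70% less ligand-induced epitope per cell, most likely because there is about that much less αVβ3 on the surface. It would not show that αV helps β3 adopt its active conformation. Parallel samples should be stained with a conformation-insensitive β3 antibody such as AP3, and LIBS-1 expressed relative to that signal, with and without cilengitide. The normalised value will probably be about unchanged. Testing a conformational role for αV would require αV mutants that still pair with β3 and reach the surface, compared at matched expression.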